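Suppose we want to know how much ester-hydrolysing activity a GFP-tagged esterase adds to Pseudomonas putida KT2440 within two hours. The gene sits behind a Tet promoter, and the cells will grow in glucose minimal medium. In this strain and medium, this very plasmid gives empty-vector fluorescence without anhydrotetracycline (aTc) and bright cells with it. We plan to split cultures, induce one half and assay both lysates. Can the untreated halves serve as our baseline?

Start with what contributes to the assay. Let B be the host's own activity per milligram of protein, E the amount of tagged esterase per milligram, and k the activity per unit of esterase. In the linear range, the two halves give:

A(induced) = B + k × E(induced)

A(uninduced) = B + k × E(uninduced)

Subtraction removes B and leaves k × [E(induced) − E(uninduced)]. This equals the esterase's whole contribution only when E(uninduced) is close to zero.

That condition can fail when a switch is trusted on its performance in E. coli. There is a TetR/PtetA cassette that responds to aTc in that host yet is essentially always on in an EM42-derived P. putida, even on a low-copy plasmid. With such a cassette, the two esterase terms would nearly cancel, and a good enzyme would look inactive. Findings vary among laboratories, with other Tet designs inducible in P. putida, so the thing to check is the exact construct in the working strain, with and without inducer.

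Here that information is already in hand. The tag reports E directly, and the same plasmid, strain and medium give background fluorescence until aTc is added. We can therefore take E(uninduced) as effectively zero, and the ordinary procedure follows.

1. Grow three independent cultures and split each in two, so that each pair shares its history.
2. Give one half aTc and the other an equal volume of solvent.
3. Harvest both after two hours and lyse them identically.
4. Measure initial rates, subtract a substrate-only blank and divide by the amount of protein assayed.
5. Subtract uninduced from induced activity within each pair, then calculate the mean and spread.

Use the untreated halves as the baseline, and report the difference as the activity added by the esterase.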